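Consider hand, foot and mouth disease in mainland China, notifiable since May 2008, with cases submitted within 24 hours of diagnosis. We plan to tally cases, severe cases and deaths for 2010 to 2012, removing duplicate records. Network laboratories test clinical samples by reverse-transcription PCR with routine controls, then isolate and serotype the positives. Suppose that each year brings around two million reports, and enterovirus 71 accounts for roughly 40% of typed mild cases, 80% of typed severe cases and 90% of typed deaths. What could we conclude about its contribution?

We could conclude that enterovirus 71 causes a substantial minority of typed mild disease but predominates in severe and fatal disease. Its share climbs from roughly 40% to 80% to 90% with worsening outcome. The odds of finding it, rather than another enterovirus, are therefore about six times as high in severe cases as in mild ones, and about 13 to 14 times as high in deaths.

We might wonder whether the start of notification in 2008 created the appearance of an outbreak simply by bringing more cases into view. That would matter if we were claiming that incidence rose around that time. Our tally, however, begins more than a year and a half later, and we are comparing serotypes between severity groups within the same period. Fuller reporting raises the counts, but to create this gradient it would have to favour enterovirus 71 several times more strongly among severe cases than among mild ones. Cases are generally notified on clinical diagnosis, before the serotype is known, so the growth of reporting offers no such mechanism.

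We would thus describe a burden of around six million reported cases over three years, with enterovirus 71 accounting for about four in five typed severe cases and nine in ten typed deaths. Preventing infection with this serotype should remove much of the serious disease, while leaving many mild cases caused by other enteroviruses.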